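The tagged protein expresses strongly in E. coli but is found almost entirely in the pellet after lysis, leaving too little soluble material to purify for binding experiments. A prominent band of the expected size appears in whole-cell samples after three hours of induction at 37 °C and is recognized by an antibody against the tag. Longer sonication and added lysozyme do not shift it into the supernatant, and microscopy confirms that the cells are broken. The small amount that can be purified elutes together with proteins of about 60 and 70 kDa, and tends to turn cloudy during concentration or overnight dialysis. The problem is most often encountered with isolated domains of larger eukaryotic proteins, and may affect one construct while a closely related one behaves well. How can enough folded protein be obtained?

The protein is most likely misfolding into inclusion bodies, and the first remedy is slower, colder expression. Grow cells to an OD600 of about 0.6, cool to 16 to 18 °C, and induce overnight with 0.1 mM IPTG. The 60 and 70 kDa companions are probably the chaperones GroEL and DnaK, which, along with the clouding, suggest that even the soluble material is poorly folded.

If cooling is not enough, suspect the domain boundaries, especially when a related construct behaves well. Cutting into a helix or exposing a normally buried surface can destabilize the whole domain. Use a predicted structure and homolog alignment to design four to six versions with the ends shifted by 5 to 15 residues, and try an N-terminal MBP or SUMO fusion. Compare total and soluble fractions from 10 ml cultures, then check solubility after cleavage, because MBP can keep misfolded protein in solution.

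The domain may also lack something it needs to fold. Use SHuffle cells or periplasmic export for disulfides, add about 50 µM zinc for zinc-binding domains, or coexpress an obligate partner.

Purify cold in 300 mM NaCl and 5 to 10% glycerol, buffered at least one pH unit from the pI, with 0.5 mM TCEP unless there are native disulfides. A wash with 5 mM ATP, 10 mM MgCl2 and 50 mM KCl helps release chaperones. Replace overnight dialysis with prompt gel filtration, and concentrate only as far as the assay requires, since a few micromolar is often enough.

If the yield stays poor, dissolve washed inclusion bodies in 6 M guanidine hydrochloride with DTT and dilute to below 0.1 mg/ml in cold buffer containing 0.5 M arginine, adding reduced and oxidized glutathione for disulfides. Refolding suits small domains, while insect or mammalian cells are better for large or glycosylated ones. Before measuring affinities, look for a single gel filtration peak clear of the void, a cooperative thermal melt and, ideally, binding to a known ligand.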